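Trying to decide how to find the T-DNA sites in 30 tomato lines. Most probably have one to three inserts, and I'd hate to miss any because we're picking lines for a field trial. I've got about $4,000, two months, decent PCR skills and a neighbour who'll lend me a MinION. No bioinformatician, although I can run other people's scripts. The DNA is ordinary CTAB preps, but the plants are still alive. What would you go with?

I'd outsource Illumina whole-genome sequencing, with 150-base paired reads at about 20-fold coverage, or 16 to 18 Gb per line. It finds truncated inserts and vector backbone that border PCR methods such as TAIL-PCR miss. Get quotes now, as you need about $110 per line to leave money for confirmation. Dropping to 15-fold is reasonable, but go no lower with hemizygous plants.

Your CTAB preps should do after RNase treatment and Qubit quantification, with a cleanup if they're viscous. Include the untransformed parent if you can afford it. Allow three to four weeks for data.

Run TDNAscan, or align with BWA-MEM to the tomato reference plus your entire plasmid and inspect reads joining the two in IGV. Ask whether the provider can do the alignment. Any tomato-derived sequence in your construct will give false hits at its native locus.

Confirm both junctions and the empty allele by PCR. Then compare T-DNA read depth with the genome average, where one hemizygous copy gives about half. Excess copies or an unpaired junction suggest a tandem array, rearrangement or hidden site. Transgene-positive progeny lacking every mapped junction also expose a missed insert.

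Save the MinION for one or two unresolved finalists, using fresh high-molecular-weight DNA from young leaves. A flow cell covers roughly one tomato genome adequately, so all 30 would exceed your budget.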